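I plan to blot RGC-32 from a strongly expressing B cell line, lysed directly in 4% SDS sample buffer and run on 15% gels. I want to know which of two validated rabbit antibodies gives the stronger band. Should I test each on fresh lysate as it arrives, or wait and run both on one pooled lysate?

You will be judging band strength after a single extraction, and anything an extraction leaves behind makes a sample look poorer than it is. That does happen with RGC-32 in B cells. Even 4% SDS underreports it, and weak expressers can look negative until 300 mM NaCl is added.

To mislead you, though, the loss would have to hide the band, differ between lanes, or enter a claim about how much the cells contain. You are ranking antibodies on a strong expresser, and with a shared lysate both face exactly the same shortfall. Wait and make the pool in your ordinary buffer, load equal volumes, and image the two strips together below saturation.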